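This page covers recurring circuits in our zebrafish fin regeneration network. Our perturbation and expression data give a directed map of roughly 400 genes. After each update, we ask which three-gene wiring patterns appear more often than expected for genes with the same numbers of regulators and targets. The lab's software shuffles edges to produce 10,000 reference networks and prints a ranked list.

Successively shuffled networks are correlated, so even a long run can overstate significance.

1. Choose count or concentration (the share of all connected three-gene subgraphs) beforehand, and check which the software uses. Shuffling changes the total, so their verdicts can be opposite.
2. Run at least four seeds, saving all counts, because a trapped run can look normal.
3. Compare histograms, means, standard deviations and verdicts, since mismatches reveal poor sampling.
4. If they differ, repeat with more shuffling before and between samples to weaken the correlation.
5. Record the range across runs, marking lasting disagreement as unresolved so nobody cites a lucky run.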